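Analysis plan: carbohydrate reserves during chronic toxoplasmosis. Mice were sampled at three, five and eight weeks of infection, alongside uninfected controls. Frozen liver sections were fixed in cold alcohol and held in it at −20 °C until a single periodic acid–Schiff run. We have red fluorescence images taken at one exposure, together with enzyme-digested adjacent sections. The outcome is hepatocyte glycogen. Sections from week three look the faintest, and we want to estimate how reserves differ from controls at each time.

We first considered whether preservation could have compromised the images. That concern arises when the target is amylopectin inside Toxoplasma cysts. Those granules do not dissolve in water, and fixation and storage in cold methanol dull their fluorescence, so such slides belong in 4% paraformaldehyde for 30 minutes and then in refrigerated phosphate-buffered saline.

Our target is the host's liver glycogen, which can leach into aqueous solutions. Alcohol is a conventional way to retain it, and all sections received the same treatment. We will therefore analyze the existing images in the ordinary way.

1. An analyst blind to group will outline hepatocyte regions, omitting vessels and folds.
2. We will subtract the mean intensity of the adjacent digested section from that of each undigested section.
3. We will average these differences to obtain one value per mouse.
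4. We will fit infection status, week and their interaction, and report differences from controls with 95% confidence intervals.

A reduction at week three will be interpreted as lower relative glycogen content.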